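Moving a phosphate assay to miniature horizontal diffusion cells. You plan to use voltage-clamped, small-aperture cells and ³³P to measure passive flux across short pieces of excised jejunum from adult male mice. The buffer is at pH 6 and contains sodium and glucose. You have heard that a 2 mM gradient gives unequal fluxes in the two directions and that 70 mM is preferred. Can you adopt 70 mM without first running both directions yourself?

Yes. Your tissue and buffer are the ones in which absorption exceeds reverse flux at 2 mM, while at 70 mM flux is far higher and similar both ways. A smaller opening and a different phosphorus isotope do not alter that. The extra absorption at low concentration is most likely the work of a carrier, and the case for 70 mM rests directly on the agreement between directions.

Equilibrate the tissue for 30 minutes in oxygenated buffer at 37 °C. Add 70 mM NaH₂PO₄ and tracer to the donor compartment, and sample the receiver at 0, 60, 90 and 120 minutes. Divide the steady transfer rate by exposed area and donor concentration to obtain permeability.

The rodent lumen normally holds roughly 6–35 mM phosphate, so do not present the result as the passive share of absorption in the animal. If you later lower the concentration, or change the segment, sex, species or buffer, include matched pieces with gradient and tracer reversed at 0 mV. For the present assay, go straight to 70 mM.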